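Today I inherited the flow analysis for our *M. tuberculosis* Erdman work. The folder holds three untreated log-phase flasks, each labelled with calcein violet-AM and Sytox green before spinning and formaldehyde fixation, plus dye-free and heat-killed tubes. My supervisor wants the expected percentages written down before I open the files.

My instinct is to knock off a third for the cell wall and fixative, but calcein gets in readily and fixation preserves both signals. I'll write 90–95% calcein-only and 0–5% Sytox-only.

That requires fitting the Sytox edge around the stained live cloud, since an edge based on dye-free cells can clip it. The dye-free tube sets my calcein cutoff.

Should I get 60–70%, I'll revisit that edge and the inoculation dates, because old cells turn double-positive. My forecast comes from H37Rv alone, so these flasks will test it for Erdman.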